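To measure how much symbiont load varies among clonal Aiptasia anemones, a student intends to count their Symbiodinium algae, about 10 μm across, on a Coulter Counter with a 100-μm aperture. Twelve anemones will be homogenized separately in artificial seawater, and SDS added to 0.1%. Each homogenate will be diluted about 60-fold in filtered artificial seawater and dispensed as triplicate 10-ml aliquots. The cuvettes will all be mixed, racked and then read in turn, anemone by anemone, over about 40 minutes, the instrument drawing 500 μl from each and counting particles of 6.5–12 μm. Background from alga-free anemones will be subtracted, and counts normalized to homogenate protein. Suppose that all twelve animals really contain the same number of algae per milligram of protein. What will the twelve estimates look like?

The cuvettes are mixed only once, so it matters how far the algae sink while waiting. For a 10 μm cell roughly 0.1–0.15 g/ml denser than seawater, Stokes' law gives about 0.3–0.5 mm per minute, or roughly 1–2 cm in 40 minutes. That is comparable to the depth of 10 ml in a counting cuvette, and SDS-treated cells will not swim to stay suspended. Counts may hold up briefly, but will fall as the cleared upper layer reaches the aperture, with the largest cells lost first.

Background subtraction and protein normalization cannot correct this. Because each animal's triplicates are read consecutively, they will agree fairly well, making the differences between animals look convincing.

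The twelve estimates will therefore tend to decline with reading order, with early animals near the true value and late ones substantially underestimated, by an amount that depends on aperture height. This would mimic variation in symbiont load. The student should gently invert each cuvette immediately before counting and interleave replicates from different animals.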